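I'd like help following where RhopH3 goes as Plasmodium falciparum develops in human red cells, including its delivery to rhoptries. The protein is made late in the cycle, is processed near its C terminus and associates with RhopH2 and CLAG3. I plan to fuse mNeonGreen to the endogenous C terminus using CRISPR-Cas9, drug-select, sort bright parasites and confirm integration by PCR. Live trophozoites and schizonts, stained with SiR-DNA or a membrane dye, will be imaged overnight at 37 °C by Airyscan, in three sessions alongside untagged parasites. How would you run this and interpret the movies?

Terminal fluorescent tagging works for proteins that stay joined to their tag, so that fluorescence marks the protein's position. RhopH3 is processed near the very end being tagged. Cleavage will leave mNeonGreen on a short terminal fragment, while the mature protein continues unlabelled with RhopH2 and CLAG3. This would be harmless if little protein were cut or the fragment stayed bound, but processing is part of normal maturation and retention cannot be assumed. Integration PCR, bright sorted cells and untagged controls would all look fine regardless.

Timing determines how much is lost. If cleavage follows arrival in the rhoptries, the movies will report delivery correctly. If it comes earlier, even the route may belong to the fragment. Apical spots alone cannot distinguish these cases.

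Overnight illumination could also stall development, although low power, spaced frames and comparison of egress with unilluminated cultures should make that manageable.

The construct should therefore change before imaging begins. Place mNeonGreen at a tolerated internal site upstream of the cleavage, or just after the signal peptide, and confirm normal growth, invasion and partner binding. Blot synchronised stages with antibodies against the tag and the RhopH3 body, and compare their locations by immunofluorescence with a rhoptry bulb marker such as RAP1. Then film from late trophozoites through egress and reinvasion, expecting new signal to collect in apical spots during schizogony. Movies of the C-terminal line should be read as precursor plus cleaved fragment, and fading, diffuse signal or absence from new rings would not establish the fate of mature RhopH3.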